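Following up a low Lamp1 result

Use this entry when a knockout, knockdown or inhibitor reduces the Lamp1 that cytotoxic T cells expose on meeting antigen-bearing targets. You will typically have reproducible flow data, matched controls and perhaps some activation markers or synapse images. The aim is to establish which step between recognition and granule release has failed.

Surface Lamp1 appears when granules fuse with the plasma membrane, and a robust response needs both TCR signals and integrin-mediated contact. PMA and ionophore substitute only for the former. Poorly adhering cells can therefore remain unrescued while showing normal CD69, Erk phosphorylation and centrosome polarisation.

1. Prepare unstimulated, drugs-only, targets-only and combined wells, and read Lamp1 and CD69 at 90 minutes. Begin with 10 ng/mL PMA and 1 µM A23187, across several antigen doses. The drugs-only well matters most, because it measures secretion without a target.

2. Include LFA-1-blocking antibody at 10 µg/mL and an isotype control. Findings vary among laboratories and come largely from cultured mouse cells, so confirm integrin dependence locally. Stain targets for ICAM-1, since those lacking it may engage other integrins and escape blockade.

3. Calculate combined Lamp1 minus drugs-only Lamp1. Losing this difference alone points towards contact. A lowered drugs-only response points towards secretion, but is interpretable only when controls are well above background.

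4. Quantify pairing by flow, because imaging established synapses omits the failures. Label the two populations differently, mix 1:1, spin at 100 × g, incubate and resuspend in 2% paraformaldehyde. Express double-positive events as a fraction of all T cell events.

5. Stimulate with peptide-MHC beads made with and without ICAM-1, to isolate the LFA-1 contribution. Coat both ligands together, as separate beads give no enhancement. Absent enhancement implicates that pathway.

6. Where integrins are implicated, measure adhesion to ICAM-1 and pulling on DNA tension probes. Cells can bind without transmitting force, although the need for force itself is less firmly established than the need for contact.

7. Investigate transport, docking and fusion after contact is shown to be intact. Meanwhile, record a defect in target-induced degranulation that persists when proximal signalling is bypassed. List adhesion, granule delivery and fusion as unresolved, because failed rescue cannot separate them.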